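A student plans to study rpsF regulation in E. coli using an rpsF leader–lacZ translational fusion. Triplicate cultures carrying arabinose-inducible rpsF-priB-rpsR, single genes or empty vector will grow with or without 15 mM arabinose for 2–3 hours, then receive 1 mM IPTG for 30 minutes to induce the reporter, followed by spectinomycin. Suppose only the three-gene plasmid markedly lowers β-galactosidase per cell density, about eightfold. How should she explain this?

Let's start with what the plasmid makes. The rpsF and rpsR genes encode ribosomal proteins S6 and S18, which bind rRNA as a heterodimer, while priB encodes a replication restart protein. Ribosomal proteins often repress their own operons when they outnumber their rRNA sites, so a requirement for two partners would make sense.

Before settling on that, we should ask whether overproducing them simply damages translation. The single-gene controls don't fully exclude this, since the pair could be harmful when neither is alone. But how large would the damage need to be? We induce the reporter for only 30 minutes and normalise to cell density, so a general effect would need to cut protein synthesis per cell roughly eightfold. Those cultures would be barely growing, which she would see in the densities she already measures. Spare S6 and S18 might slow growth modestly, but they are unlikely to disable most existing ribosomes. An unrelated leader fused to lacZ would measure any small general contribution.

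Could arabinose itself lower reporter expression, or could the spectinomycin distort the reading? The empty-vector and single-gene cultures receive both without a marked drop. Spectinomycin simply stops further translation at the same time in each, so neither explains an effect confined to one plasmid.

She should therefore explain the result as feedback repression through the rpsF leader that requires more than one product of the operon. Most likely, excess S6 and S18 form a complex that binds the leader and inhibits translation initiation, while neither works well alone. The experiment doesn't itself exclude a role for PriB or demonstrate direct binding, and a translational fusion also responds to changes in mRNA abundance. An rpsF–rpsR construct lacking priB, leader mutations and a reporter mRNA measurement would establish those details.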